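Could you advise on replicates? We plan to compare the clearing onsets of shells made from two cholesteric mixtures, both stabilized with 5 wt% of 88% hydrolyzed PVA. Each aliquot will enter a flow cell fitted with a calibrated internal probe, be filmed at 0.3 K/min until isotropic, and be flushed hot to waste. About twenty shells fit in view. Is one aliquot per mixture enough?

Lag between heater and sample is the common worry, but your probe sits inside the cell. I also looked at the fact that you take a coated liquid across a phase boundary, where a stabilizer suited to one state can stop protecting it.

With this grade of PVA, shells can burst within seconds of cooling from isotropic to cholesteric, possibly because returning order expels acetate groups and exposes the interface. Shells that must come back need a grade at least 98% hydrolyzed, which also largely removes the anchoring change near clearing. That failure requires a cooling leg, however, and your experiment has none. Every shell leaves while still hot.

Keep your PVA, and allow no extra shells for breakage. One aliquot is too few only because its twenty shells share a preparation and a ramp. Start with three independent batches per mixture, alternate the mixtures in the run order, and record where isotropic liquid first appears in each shell. Average within each batch, and compare the mixtures using those batch means.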